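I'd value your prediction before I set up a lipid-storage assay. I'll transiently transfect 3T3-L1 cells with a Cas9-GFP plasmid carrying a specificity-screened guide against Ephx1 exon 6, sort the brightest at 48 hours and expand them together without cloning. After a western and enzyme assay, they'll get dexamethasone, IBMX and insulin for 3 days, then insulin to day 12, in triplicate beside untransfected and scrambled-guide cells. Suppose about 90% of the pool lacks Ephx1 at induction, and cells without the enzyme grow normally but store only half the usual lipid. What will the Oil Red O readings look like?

I'd expect the Ephx1-targeted wells to read roughly 55% of the scrambled-guide wells after background subtraction, with visibly weaker red staining at day 12. Scrambled and untransfected cells should both stain strongly and read about the same.

The 90% of cells lacking the enzyme each store half the usual lipid, contributing 45% of a normal signal, and the remaining 10% contribute their full share. Since the knockout cells grow normally, that mixture should hold through the divisions that follow induction, and the wells should contain similar cell numbers. So if the controls give a corrected absorbance of 1.0, I'd look for about 0.55. Under the microscope, most cells should have smaller or fewer droplets, with a scattered minority looking fully loaded.

Could Cas9 cutting elsewhere change that? The scrambled guide wouldn't reveal damage specific to your targeting guide. But to move a whole-well reading appreciably, an unintended edit would have to occur in a large share of the cells and also disrupt a gene that matters for lipid storage. Your guide is screened for specificity, Cas9 expression is transient, and you're keeping a pool of many independently edited cells, so a rare mutation won't dominate as it could in a single clone. That makes off-target damage an unlikely influence here.

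A drop of about 45% should stand clear of ordinary scatter among triplicates, and I'd read it as the effect of losing Ephx1.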